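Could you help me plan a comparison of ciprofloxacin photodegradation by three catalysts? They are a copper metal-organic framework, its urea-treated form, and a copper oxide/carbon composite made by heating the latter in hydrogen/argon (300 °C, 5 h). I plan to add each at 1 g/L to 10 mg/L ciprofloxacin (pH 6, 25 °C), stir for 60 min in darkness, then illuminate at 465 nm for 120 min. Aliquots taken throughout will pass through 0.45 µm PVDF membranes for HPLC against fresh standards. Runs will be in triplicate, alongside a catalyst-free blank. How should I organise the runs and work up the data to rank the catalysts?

Let's start with the mass balance. We have only 10 mg of ciprofloxacin per gram of catalyst, while porous frameworks and carbons can often hold tens of milligrams per gram or more. Any of our solids, including the composite, could therefore take up much of the dose and carry it onto the filter. HPLC would record that as loss, and our catalyst-free blank wouldn't reveal it.

Does the dark hour cover us? It does only if uptake has finished and enough drug remains to follow. Slow pore diffusion could continue under the lamp, and even an extra 1 mg/g would look like ten percentage points of degradation. Strong early uptake would also leave the solids starting illumination at very different concentrations. Either effect could plausibly reverse our ranking. The membrane itself is a smaller concern, which we can check with filtered standards, discarding the first drops.

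So we pair every illuminated run with a foil-wrapped twin for the full 180 minutes, matching temperature, pH and lamp geometry. We sample both at −60, −30, −15, 0, 15, 30, 60, 90 and 120 minutes, withdrawing well-mixed slurry. If the dark curve is still falling at zero, we lengthen equilibration, and if little drug remains, we lower the loading for all three. At zero and 120 minutes, we also extract the solids from parallel vessels, perhaps with acidified methanol and EDTA, checking recovery on dark samples.

We then rank by destruction of total ciprofloxacin, dissolved plus extracted, in light versus darkness, allowing for the blank's photolysis, which should be small at 465 nm. We report adsorption separately, look for product peaks, and fit first-order constants only where the dark baseline is flat and the logarithmic plot is linear. Without those additions, we would be ranking overall removal, and the best adsorbent could pass for the best photocatalyst.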